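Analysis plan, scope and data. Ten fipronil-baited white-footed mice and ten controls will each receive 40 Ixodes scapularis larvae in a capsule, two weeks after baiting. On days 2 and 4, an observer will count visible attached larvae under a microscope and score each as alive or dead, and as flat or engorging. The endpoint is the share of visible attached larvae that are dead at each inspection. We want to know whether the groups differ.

The natural first choice is to compare the microscope scores directly, and we will do so.

Counts like these mislead when the fall in attachment between days 2 and 4 is taken as the number of larvae that finished feeding. On incompletely protected mice, that calculation exaggerates efficacy, and replete larvae must be collected instead. Our mice may well be incompletely protected at two weeks. Our endpoint, however, concerns visible larvae dying in place. Microscopy observes exactly that, and we infer nothing about larvae that have left the skin.

For each mouse and inspection, we will divide the number of dead attached larvae by the total number of visible attached larvae. A mouse with none visible will be listed without a proportion for that day. The mouse will be the unit of analysis, because larvae in one capsule share a host. We will show every animal's counts and report the treated and control means, with their difference, as mortality among visible attached larvae on each day.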